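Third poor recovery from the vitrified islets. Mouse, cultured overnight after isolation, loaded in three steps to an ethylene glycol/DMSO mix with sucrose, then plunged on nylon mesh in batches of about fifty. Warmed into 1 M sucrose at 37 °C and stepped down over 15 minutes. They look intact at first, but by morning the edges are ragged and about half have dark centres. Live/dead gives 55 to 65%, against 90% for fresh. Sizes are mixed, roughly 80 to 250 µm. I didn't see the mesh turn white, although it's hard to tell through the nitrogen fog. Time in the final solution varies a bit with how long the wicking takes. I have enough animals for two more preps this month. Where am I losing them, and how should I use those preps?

My best bet is ice in underloaded cores during warming, which needn't whiten the mesh. Toxicity from variable exposure comes next, then swelling during washout.

1. Use prep one to compare fresh, loaded and unloaded without cooling, and vitrified islets, split at 150 µm. Fix the final exposure time, including wicking, and score immediately and overnight.
2. Use prep two to test the matching fix against your current method. If only vitrified islets suffer, especially large ones, lengthen the intermediate loading step, wick thoroughly and warm batches of twenty within a second. If uncooled islets suffer too, compare a shorter final step at 4 °C with a 30 minute washout.

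Dark centres in large fresh islets would implicate culture hypoxia. If only small islets recover, bank those for now.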